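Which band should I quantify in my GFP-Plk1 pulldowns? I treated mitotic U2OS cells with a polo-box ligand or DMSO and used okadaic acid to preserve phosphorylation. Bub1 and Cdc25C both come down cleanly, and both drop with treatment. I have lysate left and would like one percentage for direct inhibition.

I would use neither. Their docking probably depends on Cdk1, whose activity may fall when Plk1 is inhibited. Roughly half the signal can vanish indirectly, despite okadaic acid.

Probe your leftovers for self-primed PBIP1/CENP-U. With R as background-subtracted phospho-PBIP1 over bait in the pulldown, apparent inhibition is 1 − R(ligand)/R(DMSO). Shorten treatment if input phospho-PBIP1 fades. Before calling the effect direct, show that recovery holds on a ligand-resistant, binding-competent Plk1 mutant. The evidence is limited and mixed, so see whether your two bands still drop on that mutant.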